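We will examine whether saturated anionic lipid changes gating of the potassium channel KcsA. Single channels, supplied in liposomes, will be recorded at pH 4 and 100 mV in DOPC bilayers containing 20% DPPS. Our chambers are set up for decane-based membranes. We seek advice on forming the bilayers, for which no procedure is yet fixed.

Review. The lipid being tested must be compatible with whatever delivers it. Material that stays undissolved is underrepresented in the product, making its influence easy to underestimate.

DPPS dissolves too poorly in decane for painting, regardless of the protein. Membranes that survive could be depleted enough to conceal a gating effect. DOPS would preserve the charge but lose the chain packing in question.

Borrow the method used for t-SNARE bilayers. Combine 5 µL of 30 mM aqueous lipid suspension with 1 µL of protein liposomes, and vacuum-dry over the aperture for 60 minutes. Rehydrate from inside the cup, press buffer through the blocked hole, fill the opposite chamber, and reseal with a decane-dipped brush. KcsA's tolerance of this drying needs checking, so first confirm normal conductance and acid activation in DOPS controls prepared identically.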